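This guidance is for forming the ferrous CO complex of purified human CYP11B1 and measuring the enzyme's concentration. Sodium dithionite only partly reduces CYP11B1 that is saturated with its substrate 11-deoxycorticosterone (DOC). The usual CO difference assay can read low, by an uncertain amount, which would inflate turnover numbers calculated from it.

Low readings probably arise because some enzyme stays ferric and cannot bind CO, although decay of the CO complex might also contribute. The DOC-bound enzyme may resist reduction through a very low redox potential, or the bound steroid may simply slow reduction or hinder CO binding.

To form the CO complex, use the detergent Cymal-5 instead of substrate. It gives more complex than DOC and allows full conversion of the wild type. Dilute substrate-free enzyme to about 1 µM at room temperature. One suitable buffer is 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Add Cymal-5 to 5 mM, then dithionite, then CO. Record absolute spectra after each addition: the complex peaks near 448 nm, a remaining peak near 392 nm indicates unreduced enzyme, and one near 420 nm suggests inactive P420.

One way to estimate concentration without reduction is to add 400 µM DOC to a separate aliquot and confirm the high-spin peak near 392 nm. With the general high-spin P450 coefficient of 96 mM⁻¹ cm⁻¹ and a 1 cm path, the cuvette concentration in µM is A393 / 0.096.

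Before relying on a CO-based concentration, compare it with this estimate and inspect the absolute spectra for full conversion without P420. Calculate it in µM as (ΔA450 − ΔA490) / 0.091, after subtracting the reduced spectrum recorded before CO. If the usual assay falls short, try the Cymal-5 sample first.

Partial reduction with DOC and improvement with Cymal-5 hold for bacterially expressed wild-type CYP11B1 and extend to a surface-mutated form, although that form produces some P420 in Cymal-5. CYP11B2 can also reduce incompletely. With that enzyme, other variants or other buffers, record absolute spectra as a cheap precaution. Keep Cymal-5 out of activity assays, since its substrate-like spin shift suggests it could interfere.

The usual CO assay is right for preparations that convert fully and match the ferric estimate. By default, form the CYP11B1 CO complex in Cymal-5, and until the CO value passes the check, treat it as a lower bound and report the A393 estimate.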